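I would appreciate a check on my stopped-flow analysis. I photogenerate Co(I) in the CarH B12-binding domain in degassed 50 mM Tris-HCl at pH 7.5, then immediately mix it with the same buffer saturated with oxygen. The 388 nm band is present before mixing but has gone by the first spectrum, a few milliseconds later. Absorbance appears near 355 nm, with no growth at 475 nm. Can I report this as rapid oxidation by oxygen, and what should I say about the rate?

Yes, you can. Buffer choice matters when CarH-bound Co(I) is kept anaerobic, because it then drifts to Co(II) faster in Tris than in phosphate. That takes tens of minutes or more. You mix with oxygen-saturated buffer, which produces Co(III) in roughly a millisecond, so the slow route contributes nothing appreciable and phosphate would not save the Co(I). Keep your buffer and assign the 355 nm band to Co(III). Report that oxidation is complete by the first spectrum, giving that time, the oxygen concentration and the solution conditions. Do not fit a rate to an unresolved decay.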